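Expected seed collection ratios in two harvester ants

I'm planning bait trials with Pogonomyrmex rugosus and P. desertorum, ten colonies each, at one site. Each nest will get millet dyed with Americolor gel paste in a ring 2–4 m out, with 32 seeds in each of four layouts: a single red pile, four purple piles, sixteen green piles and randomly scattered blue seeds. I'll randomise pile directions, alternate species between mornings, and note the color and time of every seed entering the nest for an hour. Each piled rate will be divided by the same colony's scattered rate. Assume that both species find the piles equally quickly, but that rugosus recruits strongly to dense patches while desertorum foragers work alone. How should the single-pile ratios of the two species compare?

Let's start with what we actually record, which is a coloured seed seen entering a nest. That depends on an ant finding it, accepting it and carrying it home, and on us spotting it. Since the single pile is always red and the scattered seeds are always blue, a dye preference or a difference in visibility could look like an effect of clumping.

What would we see if neither species recruited? If red seeds were, say, 20% more likely to be collected or noticed, both species' ratios would rise by the same factor, which cancels when we compare them proportionally. To create or erase a species difference, the bias would have to differ between these two congeners by about as much as strong recruitment changes collection. With the same millet, food colouring and observation method, that is unlikely. Colour is more of a caveat on each ratio's absolute value, and rotating dyes among colonies would remove it cheaply.

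We should also ask whether the signal could be hidden by running out of seeds. A recruiting colony may empty a 32-seed pile well before the hour ends, so hourly totals would understate its speed. They would erase the contrast if the scattered seeds were all collected too, but those must be found one by one. We also have arrival times, so we can calculate rates over the period when seeds remained available.

We should therefore expect rugosus to have the higher single-pile ratio. Once one forager finds the pile, recruits should bring red seeds home much faster than blue, giving a ratio well above one. Desertorum should sit nearer one, perhaps somewhat above it if individuals return to a rewarding spot. Dividing by each colony's scattered rate largely accounts for forager numbers, and with discovery equally quick, the remaining gap should mainly reflect recruitment.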